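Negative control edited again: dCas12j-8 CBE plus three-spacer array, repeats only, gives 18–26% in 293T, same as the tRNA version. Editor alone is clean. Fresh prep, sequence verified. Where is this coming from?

It's almost certainly coming from the array itself. Assuming "repeats only" means your three targeting spacers separated by direct repeats without tRNAs, that construct isn't a negative control. In 293Ts, engineered dCas12j-8 editors can use a plain three-spacer array about as well as single guides, without tRNAs or ribozymes. The clean editor-only sample and fresh, verified prep make contamination unlikely.

Expecting it to fail was reasonable, since purified Cas12j uses the RuvC site to process its arrays. How the guides become functional in cells is unknown. Host nucleases may trim the transcript, the editor may use it unprocessed, or your dead variant may retain some processing. Editing percentages can't distinguish these.

Next time, run both arrays beside one with three non-targeting spacers, which is your proper negative, and one with only the middle spacer scrambled. Losing editing at just that site would confirm that the array is directing it. If the scrambled site still edits, look for guide plasmid or amplicon carryover, starting with a no-template PCR. You only need a northern blot or small RNA sequencing if you want to make a claim about processing.

In practice, this is good news, because the tRNAs appear unnecessary at these sites. I'd compare both designs at a quarter of the usual guide dose, in case saturation hides a difference, and carry on with the simpler array if they still match. Check again if you move to longer arrays, another cell type or low-copy delivery.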